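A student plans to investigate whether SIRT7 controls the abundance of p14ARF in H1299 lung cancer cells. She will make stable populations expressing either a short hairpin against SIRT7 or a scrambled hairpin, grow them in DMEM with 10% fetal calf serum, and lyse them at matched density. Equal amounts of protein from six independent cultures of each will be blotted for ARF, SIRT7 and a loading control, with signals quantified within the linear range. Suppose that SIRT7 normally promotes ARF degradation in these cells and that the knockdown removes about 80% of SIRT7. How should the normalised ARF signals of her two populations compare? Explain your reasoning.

The steady-state abundance of ARF reflects its synthesis rate divided by its degradation rate constant. If SIRT7 promotes degradation, removing most of it should lengthen ARF's half-life and allow the protein to accumulate. Stable populations provide ample time to reach the new level.

One possible concern is that extra ARF could arrest the cells and select against effective knockdown. However, H1299 cells express ARF and lack p53, so the main route to that arrest is absent. Effects independent of p53 are possible, but selection would have to largely undo the knockdown, and the stated 80% depletion shows that it has not. The remaining SIRT7 could also sustain some degradation, although it would erase the difference only if a fifth of the normal amount were sufficient for full activity, which nothing here suggests.

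The SIRT7 knockdown population should therefore show a higher normalised ARF signal than the scrambled control. The increase need not be fivefold, since that would require all ARF turnover to depend proportionally on SIRT7, and other degradation routes make a smaller rise likelier. The blot would demonstrate control of abundance, while a cycloheximide chase would test whether slower degradation is responsible.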